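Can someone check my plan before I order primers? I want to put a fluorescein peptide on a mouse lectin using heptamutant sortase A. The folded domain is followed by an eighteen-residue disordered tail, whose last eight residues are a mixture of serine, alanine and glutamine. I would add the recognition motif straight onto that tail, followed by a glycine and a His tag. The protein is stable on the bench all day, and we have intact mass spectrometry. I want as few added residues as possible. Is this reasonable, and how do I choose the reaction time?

The usual approach is to fuse the motif directly to a flexible tail, and its flaw is that it considers only accessibility. When several aspartates and glutamates sit immediately before the motif, ligation can be slow and incomplete even though the tail is disordered. Such a junction calls for one inserted glycine, or a ten-residue glycine-serine spacer if speed matters most.

The place to look is the last five or so residues, and yours are all uncharged. Eighteen disordered residues should also keep the motif clear of the folded domain, so crowding gives you no reason for a linker either. Order the direct fusion, and proceed as follows.

1. Keep the glycine after the motif, as you planned.
2. Set up a small reaction at room temperature. A reasonable start is 50 µM lectin with 10 µM enzyme.
3. Use the fluorescein peptide itself, at the concentration you can afford in the full preparation. A pilot with 10 mM triglycine has a 200-fold excess and may react faster and more completely than your real mixture.
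4. Take a sample every 30 minutes for four hours, quench it, and record its intact mass spectrum.
5. Deconvolute each spectrum and calculate conversion as product area divided by the sum of product, substrate and any hydrolyzed protein areas. Count solvent adducts, such as acetonitrile at +41 Da, with their parent species.
6. Find the time at which product levels off, and stop the full reaction at that point.
7. Compare the purified conjugate with native lectin in a sugar-binding assay, since even a small addition might affect function.

Sequence inspection cannot predict your exact reaction time, which is why the pilot is worth an afternoon. Nothing you describe justifies adding a spacer.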